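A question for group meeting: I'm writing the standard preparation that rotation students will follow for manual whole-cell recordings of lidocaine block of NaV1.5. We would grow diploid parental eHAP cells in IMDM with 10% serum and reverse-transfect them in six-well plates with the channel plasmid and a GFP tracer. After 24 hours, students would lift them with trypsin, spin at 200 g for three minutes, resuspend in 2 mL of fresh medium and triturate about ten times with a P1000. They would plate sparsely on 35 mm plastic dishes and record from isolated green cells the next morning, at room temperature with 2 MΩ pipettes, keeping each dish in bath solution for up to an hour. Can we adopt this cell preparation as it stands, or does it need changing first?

This is essentially the routine for HEK293 cells, so I need to know whether it still suits eHAP. Size is my first concern, since haploid cells are small, awkward under a 2 MΩ pipette and prone to drifting in ploidy. But these are already diploid, which removes the drift and eases the size problem. A compact cell also helps with clamping a fast sodium current.

Their leukemic ancestry makes me wonder whether they will stay on uncoated plastic for an hour. However, eHAP grows as an adherent line, and the cells get a night in serum to attach, so I see no reason to add a coating to ordinary tissue culture dishes. They divide quickly, which could dilute the plasmid and turn single cells into pairs. Yet recording comes only about two days after transfection, and choosing isolated green cells deals with both.

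Could the handling damage the cells or the channel? Trypsin can cleave surface proteins, but overnight recovery allows membrane repair and delivery of new channels. A brief spin at 200 g and ten strokes with a P1000 are ordinary treatment for an adherent line. An hour in bath at room temperature is also reasonable. NaV1.5 availability does tend to shift negative with time, which matters for lidocaine, but that clock starts at break-in and belongs in the recording protocol, as does series resistance compensation.

That leaves the native currents, which I can't assume match those of HEK293. Nothing here suggests a competing sodium current, and expressed NaV1.5 typically gives nanoamperes, so I expect any background to be minor. It is cheap to establish once for a shared protocol.

I'm fairly confident we can adopt the preparation as it stands. During the first session, I would record a few cells transfected with GFP alone, using the same solutions and voltage steps, to confirm that the background inward current is negligible.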